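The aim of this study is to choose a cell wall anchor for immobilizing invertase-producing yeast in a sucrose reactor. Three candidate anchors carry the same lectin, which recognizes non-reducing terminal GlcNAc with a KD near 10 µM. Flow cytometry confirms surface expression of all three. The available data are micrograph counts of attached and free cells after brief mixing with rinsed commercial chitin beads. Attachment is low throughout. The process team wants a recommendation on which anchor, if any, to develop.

The natural first analysis is to rank the anchors by their existing attached fractions. We will defer that ranking, because it may only order background noise. This lectin cannot grip the middle of a chain, and untreated chitin may offer too few reachable ends for any anchor to support multivalent attachment.

We will first qualify the support. Beads will be partially digested with mixed endo- and exochitinases to create new ends, sampled over time, and washed thoroughly to remove competing sugars. We will adopt the mildest treatment that preserves the beads and clearly separates displaying from non-displaying yeast.

All candidates and a non-displaying control will then be tested on a single digested batch, with untreated beads alongside. The endpoint will be attached/(attached + free) across about ten comparable fields per condition. It excludes cells washed away and will not be reported as loading yield.

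Anchors will be ranked only where attachment exceeds the control. Support for the pretreatment is narrow and limited to brief incubations, so retention under reactor conditions will need a separate test.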